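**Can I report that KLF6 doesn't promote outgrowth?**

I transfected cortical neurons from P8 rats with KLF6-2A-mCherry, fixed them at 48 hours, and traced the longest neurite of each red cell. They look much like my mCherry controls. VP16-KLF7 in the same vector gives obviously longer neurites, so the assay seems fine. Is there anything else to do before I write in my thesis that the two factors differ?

**Best answer:** You could be blaming the gene for a shortcoming of the construct. Attaching 2A-mCherry can wipe out most of the lengthening that KLF6 causes, while VP16-KLF7 still works, so your positive control cannot settle this.

Redo it with tag-free KLF6 ending in a stop codon. Make each transfection 80% KLF6 or inert control plasmid and 20% separate EGFP plasmid, keep total DNA equal, and trace the green neurons. This problem isn't widely replicated, so include your current construct too. If only the tag-free version boosts growth, the construct explains your negative.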